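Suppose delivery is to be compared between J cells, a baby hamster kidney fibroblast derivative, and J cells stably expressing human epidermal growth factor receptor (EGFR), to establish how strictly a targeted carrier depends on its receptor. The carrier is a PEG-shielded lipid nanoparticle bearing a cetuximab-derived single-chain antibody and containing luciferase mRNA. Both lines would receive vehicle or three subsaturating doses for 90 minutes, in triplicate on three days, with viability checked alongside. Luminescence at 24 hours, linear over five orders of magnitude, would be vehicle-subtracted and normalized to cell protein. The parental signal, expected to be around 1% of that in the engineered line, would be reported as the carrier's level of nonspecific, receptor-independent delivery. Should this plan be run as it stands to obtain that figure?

The proposed figure requires that a small signal be measured accurately, that the parental signal arise without antibody binding to EGFR, and that the parental line represent what the engineered line would do without that binding.

The measurement is well supported. A hundredfold difference fits comfortably within five orders of linearity, vehicle subtraction removes background, and protein and viability measurements cover cell number and toxicity. Subsaturating doses avoid compressing the ratio, while three separate days establish its reproducibility.

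The absence of a usable receptor is less directly established. Lacking human EGFR does not itself mean lacking hamster EGFR, and fibroblasts commonly express their own. Cetuximab discriminates strongly against mouse EGFR, so little binding to the hamster protein is a reasonable expectation. However, neither expression nor binding is given for these cells, and even slight recognition could contribute materially to a signal of only 1%.

The equivalence of the lines rests on their shared name and ancestry. Luminescence is the product of uptake, endosomal escape, translation and luciferase persistence. Selecting a stable line can alter any of these, and EGFR expression can itself affect fluid uptake and translation. Protein normalization corrects none of them. If the engineered cells produced five times more light from nonspecific delivery, a parental value of 1% would correspond to a targeting-independent share of 5%. Replication would reproduce that error faithfully. Strong targeting would still be a fair conclusion, but the number itself is the intended result.

Both uncertainties can be tested by blocking the binding site within each line. Excess free cetuximab competes for the carrier's epitope while leaving the cell background essentially the same. A fall in parental signal would indicate an antibody-specific component there. An unchanged parental signal, with the engineered signal falling to the same level, would support the proposed interpretation. A higher plateau in the engineered cells would indicate that the parental line understates their background delivery.

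The plan should therefore be run with one addition: cetuximab competition in both lines, applied before and throughout exposure at concentrations sufficient for inhibition to plateau. The residual fraction in the engineered line should be reported as delivery independent of EGFR binding under these conditions, with the parental percentage as corroboration if the two agree.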